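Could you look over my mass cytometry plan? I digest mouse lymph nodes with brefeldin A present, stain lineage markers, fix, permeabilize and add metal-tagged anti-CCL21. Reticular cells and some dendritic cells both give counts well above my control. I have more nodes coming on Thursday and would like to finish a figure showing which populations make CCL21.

CCL21 binds receptors and heparan sulfate, and your antibody, added after permeabilization, sees that outer coating along with internal protein. Dendritic cells could therefore stain by collecting it, which neither brefeldin A nor an isotype rules out.

On Thursday, stain one aliquot intact and cold, and another after permeabilization, matching antibody and settings. Subtract each aliquot's own background, then take total minus surface for each population. This estimate is rough and can include endocytosed protein, so label a population a producer only if its transcripts agree.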